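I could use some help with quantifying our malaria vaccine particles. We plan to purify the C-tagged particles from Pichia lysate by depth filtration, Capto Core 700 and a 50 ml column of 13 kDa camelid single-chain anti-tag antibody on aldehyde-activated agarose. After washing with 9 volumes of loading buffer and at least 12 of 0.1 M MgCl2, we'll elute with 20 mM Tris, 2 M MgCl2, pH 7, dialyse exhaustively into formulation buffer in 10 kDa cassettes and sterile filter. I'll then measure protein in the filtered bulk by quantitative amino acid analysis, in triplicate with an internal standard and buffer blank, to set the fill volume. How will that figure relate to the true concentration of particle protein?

Amino acid analysis counts every protein in the sample, so any camelid ligand shed from the column would be scored as product. At 13 kDa, and able to rebind the tag once the magnesium is removed, it would not reliably leave through a 10 kDa membrane.

The amount is what settles it. The ligand is covalently attached, loose material is removed by more than 20 column volumes of washing, and neutral MgCl2 does not cleave the linkage. Leakage from such resins is typically in the rough range of nanograms to a few hundred nanograms per milligram of product. Even a 1% bias would need 10 µg per milligram, and the assay's own uncertainty is a few percent. Residual ligand is a routine release measurement, but it won't move this number.

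Your figure should therefore match the true particle protein concentration to within a few percent, with only a small contribution from host protein after these purification steps. Calculate it from the hydrolysis-stable residues and the known sequence. Because you sample after dialysis and filtration, those losses are already accounted for, and you can set the fill volume from it.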